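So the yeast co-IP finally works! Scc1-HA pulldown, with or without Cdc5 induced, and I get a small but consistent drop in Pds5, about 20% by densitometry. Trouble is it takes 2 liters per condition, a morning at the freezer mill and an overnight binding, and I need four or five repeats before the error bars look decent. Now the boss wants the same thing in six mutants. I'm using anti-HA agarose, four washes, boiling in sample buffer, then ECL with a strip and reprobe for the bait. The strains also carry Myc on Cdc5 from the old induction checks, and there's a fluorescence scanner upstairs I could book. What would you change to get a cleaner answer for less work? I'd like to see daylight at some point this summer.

Book the scanner. ECL plus stripping can easily add as much error as your 20% effect. Detect Pds5 and HA together in two colors on low-fluorescence PVDF, using primaries from different species, and quantify Pds5 per Scc1 in each lane. Check linearity once with a dilution series.

Give one full-size prep to an anti-Myc pulldown, too. HA averages over all cohesin, so Pds5 per Scc1 may drop much further in the Cdc5-bound pool, needing fewer repeats. Uninduced cells lack the bait, so compare with induced kinase-dead Cdc5-Myc, checking that Scc1 per Cdc5 is similar. Stay with HA if Scc1 barely exceeds an untagged control or the drop is no bigger, since altered cohesin may accumulate after Cdc5 lets go.

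For HA, shrink the prep. Try 100 to 200 ml per condition, bead beaten cold, with benzonase to release chromatin-bound cohesin and two hours on about 25 µl of magnetic anti-HA beads. Compare that once against your current method in wild type. If the drop disappears, keep the mill but use smaller pellets, stockpiled frozen and ground in batches.

Arrest cells in nocodazole before induction if you aren't already, since cell cycle shifts could mimic or blur the effect. Use Myc to confirm comparable Cdc5 induction across strains, and watch for Scc1 cleavage, which Cdc5 promotes.

The catch is that distinguishing a 20% drop from 10% takes many repeats even with good blots. Try a short induction time course to enlarge the effect first. Then screen all six mutants twice, with matched control pairs and wild type on each gel, and fully replicate only those you'll make claims about. If partial effects matter, price up targeted MS before giving up your summer to Westerns.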